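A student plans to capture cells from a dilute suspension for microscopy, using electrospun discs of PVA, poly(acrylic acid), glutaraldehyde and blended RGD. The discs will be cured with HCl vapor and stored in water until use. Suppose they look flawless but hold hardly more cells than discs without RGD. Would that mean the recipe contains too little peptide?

**Should the student add more RGD, as most people would?** No. Blended peptide leaches from these fibers in water, and extra loading doesn't fix that.

**What should change?** Make the first soak after curing 12 hours in 1 M NaOH, which retains the peptide. Then wash with medium until the pH stays normal.

**What would confirm success?** A few hours after seeding, shake at 50 rpm for 10 minutes and count attached cells. Adopt the treated RGD discs if they beat both water-soaked RGD discs and NaOH-treated plain discs.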